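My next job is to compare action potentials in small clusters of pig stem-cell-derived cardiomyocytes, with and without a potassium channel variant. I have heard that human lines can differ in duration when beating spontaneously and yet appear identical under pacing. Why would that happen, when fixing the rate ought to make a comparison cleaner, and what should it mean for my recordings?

The likely explanation lies between beats. If potassium channels close faster in one line, its voltage can drift further upwards before it fires. That would alter the availability of other channels, and hence duration. A stimulus arriving before the drift develops would start both lines from similar voltages. I cannot treat this as settled, because paced cluster recordings may simply be too insensitive.

The effect itself is known in immature human clusters of one background, with KCNH2 N996I and K897T on the same versus opposite alleles. Pacing does detect the equivalent A561T difference, so I should check my pig cells without assuming either outcome.

Under both explanations, spontaneous beats help. I need their duration, upstroke velocity and take-off voltage, since maximum diastolic potential can miss the drift, and I should compare similar cycle lengths. To blame pacing, I would need the gap to shrink in the same clusters once stimulated.

I will record freely beating clusters without holding current, then pace near 1 Hz and report both results with the fraction captured.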